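Dear student,

It is easy to conclude that a fixative which hardly reacts with DNA cannot keep it on a protein in detergent. Yet after mild glutaraldehyde treatment, the protein p53 carries short DNA through a cold SDS gel, showing which assemblies bind it. What holds it there is unknown.

An equally tidy argument says that alkali, by parting DNA strands, must spoil tuberculosis extracts for library methods needing double strands. Some cleaned alkaline extracts sequence well anyway, also without explanation. Each argument discourages a useful experiment by predicting that nothing will be left.

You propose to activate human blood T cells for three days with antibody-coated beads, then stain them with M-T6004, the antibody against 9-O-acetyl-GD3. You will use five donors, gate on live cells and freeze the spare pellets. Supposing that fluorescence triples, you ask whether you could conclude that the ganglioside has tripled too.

Those pellets offer your own unpromising experiment, a protein blot for a lipid's antigen. Where the other cases retain DNA, yours could retain a sugar, since protein-bound 9-O-acetyl sialic acid can survive SDS-PAGE and transfer. Here survival would complicate your interpretation: if activation adds reactive glycoproteins, you could be crediting their increase to lipid.

In pre-B leukaemia lysates, this antibody detects numerous proteins, probably through similar glycans, including sialylated nucleolin near 100 kDa and a band near 75 kDa. I only suspect something comparable in your T cells, but staining alone would establish just increased antibody binding. Lyse resting and activated pellets in 1% Triton X-100 at pH 7.4 and blot with M-T6004. Claim more ganglioside only if mass spectrometry of lipids, extracted without alkali, shows it.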